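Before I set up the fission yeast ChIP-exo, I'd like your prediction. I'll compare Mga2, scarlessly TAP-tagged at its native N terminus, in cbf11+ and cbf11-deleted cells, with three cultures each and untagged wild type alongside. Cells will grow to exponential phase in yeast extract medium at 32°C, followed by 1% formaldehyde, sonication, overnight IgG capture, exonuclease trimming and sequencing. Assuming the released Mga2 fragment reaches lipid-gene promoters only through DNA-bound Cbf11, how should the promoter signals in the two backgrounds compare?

I'd expect clear Mga2 peaks at lipid-gene promoters in cbf11+ cells, falling to about the untagged background in the deletion.

The released fragment is the N-terminal part, so it carries the tag into the nucleus. Formaldehyde can link it through Cbf11 to DNA, and the exonuclease stops should cluster around Cbf11 sites. Without Cbf11, on your assumption, nothing holds it there, even if it is made and cleaved normally.

Could the tag cripple Mga2 and leave both strains looking like mutants? It would have to largely abolish processing or recruitment, and I see little reason to expect that. It sits far along the sequence from the membrane anchor and cleavage region, scarless insertion preserves the native promoter, and Cbf11 itself is untagged. Both strains also share the allele, so a mild impairment would lower the cbf11+ peaks without creating a dependence on Cbf11.

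So at promoters such as ole1 and cut6, look for enrichment in all three cbf11+ cultures and essentially none in the three deletion cultures.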